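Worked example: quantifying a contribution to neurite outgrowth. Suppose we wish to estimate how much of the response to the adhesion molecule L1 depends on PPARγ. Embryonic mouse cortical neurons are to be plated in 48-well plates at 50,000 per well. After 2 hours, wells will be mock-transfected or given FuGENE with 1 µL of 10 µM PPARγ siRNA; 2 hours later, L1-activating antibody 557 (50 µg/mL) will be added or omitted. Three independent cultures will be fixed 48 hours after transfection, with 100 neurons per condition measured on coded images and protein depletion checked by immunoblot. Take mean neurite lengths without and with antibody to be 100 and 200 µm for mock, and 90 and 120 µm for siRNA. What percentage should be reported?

Let's start by isolating the length that the antibody adds. In mock wells we gain 200 minus 100, or 100 µm. With siRNA we gain 120 minus 90, or 30 µm. We have therefore lost 70 of the original 100 µm, and each response is measured against its own baseline.

Could introducing any siRNA stress the neurons enough to do that? Our mock wells don't control for the RNA itself, but we are adding 10 pmol, roughly 20 to 50 nM in a typical well volume, which is an ordinary dose. The unstimulated neurons also give us a gauge, since they are only 10% shorter. If we blame all of that on general stress and apply it to stimulated growth, we expect 180 µm, far above the observed 120. Correcting proportionally leaves a response of 33% against 100%, which is a 67% loss. To explain the result, stress would have to hit L1-driven growth far harder than basal growth. That is less likely than a knockdown effect, although a non-targeting siRNA and a second targeting sequence would strengthen the attribution.

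Now let's follow the siRNA to the neurites we measure. Some stays in the medium or in endosomes, some neurons receive little, and existing PPARγ is still present when the antibody arrives two hours later. Final length includes growth made before depletion, which an endpoint blot cannot reveal. These effects preserve some response, so they would make us underestimate dependence. Their size is limited, though, because only 30% of the response remains to be explained.

We should report that PPARγ knockdown reduced L1-stimulated outgrowth by about 70%, calculated as (100 − 30)/100, alongside the measured depletion. That is a reasonable estimate of the PPARγ-dependent share, without implying that the remaining 30% is necessarily independent of it.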